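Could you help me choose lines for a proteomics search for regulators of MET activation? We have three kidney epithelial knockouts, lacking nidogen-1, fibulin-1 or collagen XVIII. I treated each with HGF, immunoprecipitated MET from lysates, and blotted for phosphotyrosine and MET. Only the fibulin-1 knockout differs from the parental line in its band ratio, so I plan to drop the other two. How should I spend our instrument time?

Keep all three until you know how much MET each displays. HGF reaches only surface receptors, while your precipitates include internal ones. Matrix loss can shift that balance without altering the total. A normal ratio could therefore hide fewer, more strongly activated receptors, and your apparent hit could reflect location alone.

1. Repeat the stimulation and calculate R, phosphotyrosine over precipitated MET, subtracting vehicle.
2. Label intact sister dishes with membrane-impermeable biotin. Leave them unstimulated, since HGF drives internalization. Quench, lyse and capture with streptavidin.
3. Calculate S, captured MET over a stable surface control, and measure total MET, T, in the input.
4. Express each relative to parental cells. Within each replicate, calculate R × T/S, or R/S if totals match.

Compare R, S and this index together. Prioritize lines whose index changes reproducibly, ideally with reversal when the protein is restored. A line with altered S and a normal index is better suited to trafficking work. The index assumes phosphorylation scales with the starting surface pool, so it identifies candidates without proving direct regulation.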